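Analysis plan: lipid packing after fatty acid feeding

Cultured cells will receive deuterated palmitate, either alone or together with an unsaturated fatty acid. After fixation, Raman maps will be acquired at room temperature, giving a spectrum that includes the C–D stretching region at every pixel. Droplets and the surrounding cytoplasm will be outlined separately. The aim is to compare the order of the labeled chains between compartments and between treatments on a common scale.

Calibration will use dried mixtures of the phospholipids DOPC and DPPC-d62 at ratios x = 0–8, which cover almost the entire cellular range. Palmitic acid-d31/oleic acid standards are unsuitable because they fail to reproduce the ordered band that palmitate-loaded droplets can show.

Normalized references will be interpolated over x and fitted to each pixel alongside background and a linear baseline. We will report x as an order index, expecting palmitate-loaded droplets near zero. Peaks below that of pure DPPC-d62 will be marked out of range. Because validation is limited to fixed HeLa cells, we will check residuals for every treatment.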